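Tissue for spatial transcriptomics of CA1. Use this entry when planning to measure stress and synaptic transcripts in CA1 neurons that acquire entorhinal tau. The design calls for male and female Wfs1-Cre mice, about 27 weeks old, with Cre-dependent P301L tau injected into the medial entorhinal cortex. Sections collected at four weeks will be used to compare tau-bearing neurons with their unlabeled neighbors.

1. **Plan on DV −3.3 mm (AP −4.85, ML +3.45 from bregma).** The driver is insufficient to protect the dentate gyrus. This depth largely spares it and labels CA1 strongly, whereas −3.7 yields dentate tau and weaker CA1 labeling, muddying any expression differences.
2. **Use 700 nl of AAV2/6-Flex-P301L tau at about 3.3 × 10^11 genome copies/ml.** The pattern remains unconfirmed with other serotypes.
3. **Run a small pilot at both depths, including a reporter.** Four-week HT7, Wfs1 and reelin stains expose mistargeting before you spend slides.
4. **Hybridize for human MAPT mRNA.** CA1's own Cre allows direct expression, which can masquerade as uptake. Strong injection-site signal, with transcript in roughly a twentieth of tau-positive CA1 cells, supports treating most as recipients.
5. **If the dentate stains, identify the entorhinal source cells.** Their identity determines the fix. For Wfs1-positive cells, check for ventral placement and correct it. For Wfs1-negative cells, investigate driver and vector specificity.
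6. **Release the cohort only after the pilot passes.** Require labeled CA1, minimal dentate tau and few transcript-positive CA1 cells.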